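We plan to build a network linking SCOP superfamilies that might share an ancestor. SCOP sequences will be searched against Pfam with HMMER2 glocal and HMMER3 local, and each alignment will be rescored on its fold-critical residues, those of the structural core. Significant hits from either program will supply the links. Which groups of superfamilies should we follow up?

Each link comes from a hit that was reported and then passed a cutoff, so wrong hits admitted = wrong hits reported × fraction passing. That fraction depends on the program, because HMMER3's wrong hits look more significant after rescoring. Equal fractions require an HMMER3 cutoff roughly 100 to 1,000 times stricter. It follows that one cutoff would draw links to two standards.

Estimate each fraction by searching and rescoring a few hundred sequences of known superfamily, counting hits to other superfamilies' models as wrong unless inspection shows kinship. Solve for each program's cutoff at one target fraction, and follow up groups that stay connected.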